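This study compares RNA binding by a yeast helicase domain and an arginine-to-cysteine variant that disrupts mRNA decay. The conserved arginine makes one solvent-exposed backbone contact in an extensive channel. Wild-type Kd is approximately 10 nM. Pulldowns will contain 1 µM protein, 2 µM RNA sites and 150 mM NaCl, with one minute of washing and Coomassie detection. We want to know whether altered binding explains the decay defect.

The customary analysis anticipates a weak variant band and treats intensity as affinity. This overlooks both the remaining contacts and the near saturation of the assay. Our prediction is instead recovery at or slightly below wild type.

1. We will calculate occupancy as [S − sqrt(S² − 4PR)]/(2P), where S sums total protein P, total sites R and Kd. A tenfold affinity loss moves it only from 99% to 92%.

2. We will model wash survival as exp(−koff × t), assuming no rebinding. Over 60 seconds, illustrative dissociation rates of 0.003, 0.006 and 0.03 per second retain 84%, 70% and 17%. We will not assume that our moderate salt produces the last case.

3. Bands will be normalized to input. Similar values will mean only that binding persists.

4. Since findings elsewhere are mixed, we will test our prediction against gel-shift titrations with trace RNA.

5. If affinity is largely retained, we will examine partner-protein binding. A serine variant will control for disulfide artifacts.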